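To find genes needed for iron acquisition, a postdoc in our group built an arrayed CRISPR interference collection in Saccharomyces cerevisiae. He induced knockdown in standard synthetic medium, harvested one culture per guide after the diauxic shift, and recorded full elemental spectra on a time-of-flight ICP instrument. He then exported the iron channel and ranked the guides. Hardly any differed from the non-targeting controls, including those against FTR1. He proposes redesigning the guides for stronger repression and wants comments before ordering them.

Hold the order, because the guides may be working. With nutrients plentiful, even deleting FTR1 can leave iron, copper, cobalt, manganese and zinc statistically normal while molybdenum climbs by a fifth to twofold. His most useful move is to export Mo from the spectra he already has. Support for a Mo-only profile is narrow and limited to synthetic medium, and uptake defects can lower Fe or Cu in other conditions, so he needs all three channels.

1. Verify that the medium supplies enough molybdate to quantify in cells. Run fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type with his own harvest time and washes. Confirm that Mo rises, and see whether Fe or Cu falls.

2. Grow four cultures per guide, since single cultures may miss about half the hits. Quantify Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied.

3. Correct for biomass and plate, and compute Z = (strain value − reference median) / robust standard deviation. Keep guides with Mo above about 3.5, or Fe or Cu below about −3.5. Tune these limits by control recovery and false discovery rate.

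4. Treat high Mo, alone or with low Fe or Cu, first as a possible fault in iron uptake, iron handling or copper supply, since high-affinity uptake needs copper. The chief rival is mitochondrial dysfunction, especially with low K and Mn. Low Mg, P and Co suggest the vacuolar ATPase.

5. Before considering molybdate or sulfate transport, assay growth under iron chelation and iron-regulon induction. Ask whether added iron or copper restores growth and normal Mo. Test glycerol growth with and without the supplements, and record spent-medium pH, since acidification might make molybdate stick to cell walls.

The resulting list will be provisional. Some mitochondrial and general transcription defects also raise Mo alone, and many iron-related mutants never shift it.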